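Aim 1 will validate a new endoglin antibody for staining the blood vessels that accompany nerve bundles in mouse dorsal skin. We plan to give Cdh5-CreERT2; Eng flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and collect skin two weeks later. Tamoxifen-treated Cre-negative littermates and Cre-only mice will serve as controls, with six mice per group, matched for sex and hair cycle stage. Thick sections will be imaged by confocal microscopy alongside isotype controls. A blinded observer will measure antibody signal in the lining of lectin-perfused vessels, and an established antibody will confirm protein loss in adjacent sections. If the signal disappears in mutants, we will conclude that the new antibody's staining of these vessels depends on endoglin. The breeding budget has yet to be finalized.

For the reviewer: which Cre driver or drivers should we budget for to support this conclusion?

The proposed conclusion is narrow, namely that staining in the lining of these vessels depends on endoglin. The driver therefore needs to remove endoglin from the cells being measured. That lining is endothelium, which Cdh5-CreERT2 targets efficiently.

Nerve bundles bring Schwann cells, perineurial cells, fibroblasts and mural cells close to the vessels, and some may express endoglin. Deletion in any of these neighbors would matter if the applicants were assigning a function to endothelial endoglin, and a second driver might then be justified. It does not threaten this claim, because signal lost through Eng deletion depends on endoglin whichever cell carried it. Conversely, endoglin retained in neighboring cells could leave residual staining, but could not produce a false disappearance.

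Incomplete recombination or persistent protein would likewise leave signal behind. Two weeks should allow ample turnover after this tamoxifen dose, and the established antibody on adjacent sections tests the loss directly.

A more relevant concern is that deleting Eng can alter vessels, particularly in growing or wounded tissue, so staining might vanish because the vessels themselves have gone. Measuring within lectin-perfused vessels answers this, since each scored vessel is shown to be present independently of the antibody. The new antibody could in principle recognize another protein that falls when endoglin is lost, but complete disappearance by that route is unlikely, and the stated conclusion of dependence would still hold.

The remaining alternatives are covered. Treated Cre-negative littermates account for tamoxifen, Cre-only mice account for the recombinase, and matching for hair cycle limits differences in skin vascularity. Isotype controls indicate background, while blinding protects the measurement. Six mice per group should be sufficient for an effect as large as loss of signal.

I am confident that an additional driver would not change the interpretation of the stated result. The applicants should budget for Cdh5-CreERT2 alone, with the control groups already described, and proceed as planned.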